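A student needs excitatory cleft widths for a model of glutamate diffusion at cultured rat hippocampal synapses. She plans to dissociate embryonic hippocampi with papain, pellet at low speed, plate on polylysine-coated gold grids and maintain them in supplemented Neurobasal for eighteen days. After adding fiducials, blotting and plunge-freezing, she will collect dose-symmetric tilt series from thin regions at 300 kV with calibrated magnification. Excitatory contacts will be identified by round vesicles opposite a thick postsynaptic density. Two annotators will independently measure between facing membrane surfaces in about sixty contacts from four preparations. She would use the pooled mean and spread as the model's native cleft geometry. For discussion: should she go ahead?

What matters here is whether the frozen, imaged clefts resemble those in the living cultures she wants to model. Papain can cleave adhesion proteins, and pelleting stresses cells, but both happen eighteen days before freezing. The measured synapses form afterward from newly made proteins. Plunge-freezing also avoids the chemical fixation and dehydration that could change membrane spacing.

Blotting deserves more thought, since it can flatten cells, and evaporation can concentrate the medium. However, the cleft is bridged by many adhesion complexes, and freezing follows within seconds, so I see no particular reason to expect a substantial shift with normal handling. Imaging thin regions favors contacts away from cell bodies and thick bundles. That could matter for synapse area, but width is set largely by the bridging molecules and should be less sensitive to location.

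The missing wedge blurs membranes lying parallel to the grid, so measurable clefts will mostly be those seen edge-on. This restricts the usable contacts without obviously selecting wide or narrow ones. Both annotators would share any error in scale or apparent membrane boundary, but magnification is calibrated, and boundary uncertainty of roughly one or two nanometers is modest against a cleft of roughly twenty to twenty-five. Measuring between facing surfaces also gives the gap a diffusion model needs.

Vesicle roundness alone would be a weak identifier, because inhibitory vesicles are often round in unfixed material, but she also requires a thick postsynaptic density. The pooled spread will include some measurement noise and variation between preparations, which is acceptable for describing a plausible range of widths. Differences from intact brain do not count against her, since the model concerns cultured synapses.

I am fairly confident that these risks are small for her purpose, and she should go ahead as planned.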